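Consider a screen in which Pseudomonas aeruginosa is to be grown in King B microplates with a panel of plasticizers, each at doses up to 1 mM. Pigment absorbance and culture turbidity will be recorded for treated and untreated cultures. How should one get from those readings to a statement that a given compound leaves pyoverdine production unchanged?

First repeat each plate negative at 1 mM in M9 succinate, in shaken Erlenmeyer flasks filled to a tenth of their volume. The need follows from what the readings represent.

Supernatant A405 tracks pyoverdine and culture A580 tracks cell density, so output per unit of growth is P = A405/A580. Droplets could enlarge the denominator and clumps make it unreliable, so use cell-free compound blanks and inspect both terms.

The compound's effect is R = P(treated)/P(solvent control).

This division cancels anything that scales both cultures equally. It cannot cancel an influence of growth conditions on the response itself. R therefore belongs to a particular strain, dose, medium and vessel.

That dependence is real. For some plasticizers at 1 mM, in at least one strain, R is indistinguishable from 1 in King B plates but roughly 0.2–0.8 in M9 succinate flasks. For others it is near 1 in both. A plate value of 1 cannot separate these groups, however many wells are averaged.

So measure R in flasks, and if it stays near 1, report no detectable effect at that dose in that medium and vessel.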